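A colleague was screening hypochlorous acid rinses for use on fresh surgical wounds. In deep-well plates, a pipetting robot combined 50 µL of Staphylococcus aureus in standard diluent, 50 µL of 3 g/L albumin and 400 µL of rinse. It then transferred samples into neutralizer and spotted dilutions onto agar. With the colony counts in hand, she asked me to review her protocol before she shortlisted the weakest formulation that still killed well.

I advised repeating the screen with peptides in the wells. Exudate contains protein fragments, which probably consume chlorine more readily than folded albumin does. Low albumin alone can therefore overstate killing by several logs, in a plate just as in a tube, and her weakest formulation might do nothing in exudate. Switching to high albumin with erythrocytes risks the opposite error, even at a realistic total protein.

The essential change is in the inoculum reservoir. She should suspend the cells in sterile broth containing 15 g/L casein peptone, 5 g/L soy peptone and 5 g/L sodium chloride at pH 7.2. Her volumes can stay, with a two-minute hold before the rinse goes in. Each well then contains 2 g/L peptone and 0.3 g/L albumin. The robot should neutralize samples at 1, 5 and 15 minutes, with standard clean and dirty loads in neighboring columns.

This approximates equally diluted acute exudate, though the evidence is narrow. To check it, she can test a partially killing rinse with sterile-filtered exudate replacing the albumin and cells in standard diluent.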